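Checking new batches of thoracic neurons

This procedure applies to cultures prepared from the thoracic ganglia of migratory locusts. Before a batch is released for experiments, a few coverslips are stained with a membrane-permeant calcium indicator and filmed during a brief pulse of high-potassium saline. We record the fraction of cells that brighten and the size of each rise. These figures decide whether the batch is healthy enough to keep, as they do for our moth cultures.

1. Use Cal-520 AM as the first choice. Cultured locust neurons rapidly compartmentalize and export several common AM dyes, so the moth protocol could condemn a healthy batch.

2. Wash for 10 minutes in L15 plus 10 mM HEPES at pH 7.3. Stain in this medium with 8 µM dye for 90 minutes at 30 °C. These conditions come from antennal lobe cultures and need verifying in thoracic cells.

3. Inspect the staining throughout a session. Bright dots suggest dye trapped away from the cytosol, and fading without illumination suggests export. Drift correction repairs neither.

4. Give 5 µM calcimycin to one set of coverslips early and another late. The ionophore admits calcium directly, so weak signals cast doubt on the indicator. If the late set is weaker, work faster or adjust loading.

5. Follow every potassium test with calcimycin. Count a missing potassium response against the batch only when the ionophore response is clear.

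6. If bulk loading keeps failing, inject the dye intracellularly, which is the established alternative.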